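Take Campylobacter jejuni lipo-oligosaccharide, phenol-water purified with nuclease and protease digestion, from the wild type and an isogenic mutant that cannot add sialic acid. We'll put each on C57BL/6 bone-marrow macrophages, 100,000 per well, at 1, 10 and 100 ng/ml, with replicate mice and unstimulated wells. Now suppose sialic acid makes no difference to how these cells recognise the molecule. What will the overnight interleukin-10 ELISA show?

The comparison rests on two separately purified batches, so I would first ask what differs between them besides sialic acid. One candidate is carried-over material. Nuclease and protease remove most nucleic acid and protein, but lipopeptide remnants can survive and induce interleukin-10 through TLR2, and unstimulated wells would not reveal them. A shared contaminant would raise both curves, whereas an unequal one could separate them. To do so, it would have to rival the lipo-oligosaccharide itself, which is a potent TLR4 agonist. At a rough 1% contamination, your wells would contain 0.01 to 1 ng/ml, perhaps enough to contribute at the top dose. With isogenic strains grown and extracted alike, however, only the difference between two small contributions matters, and that is unlikely to be much.

The other candidate is dose, because equal masses are not equal numbers of molecules. Each sialic acid adds about 0.3 kDa to a molecule of roughly 4 kDa, so losing one or two gives the mutant roughly 10 to 20% more lipid A per nanogram. That error does not cancel, but it is slight against tenfold dose steps and would probably disappear within the assay scatter. Unequal salt or water content would need to shift the true dose about twofold to produce a convincing gap, which is unlikely with well-dialysed, dried material quantified the same way.

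I therefore expect interleukin-10 to rise with dose to essentially the same extent for wild type and mutant. Unstimulated wells should be at or near the detection limit, 1 ng/ml may give only a small signal, and 10 and 100 ng/ml should give clear responses, possibly approaching a plateau. Absolute levels will vary between mice, but within each mouse the two curves should overlap, with no consistent advantage for the sialylated form.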